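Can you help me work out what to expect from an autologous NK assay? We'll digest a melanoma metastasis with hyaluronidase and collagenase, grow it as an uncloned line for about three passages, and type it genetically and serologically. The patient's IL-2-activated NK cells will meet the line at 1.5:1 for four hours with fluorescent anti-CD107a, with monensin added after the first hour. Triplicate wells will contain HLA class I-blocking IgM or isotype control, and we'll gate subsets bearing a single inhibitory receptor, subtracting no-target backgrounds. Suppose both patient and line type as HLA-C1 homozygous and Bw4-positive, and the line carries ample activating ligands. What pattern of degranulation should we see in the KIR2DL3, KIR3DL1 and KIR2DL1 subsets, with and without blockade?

Each subset's response depends on whether its receptor was educated by the patient's HLA and whether it meets its ligand on the tumour. KIR2DL3 recognizes C1 and KIR3DL1 recognizes Bw4, so both subsets should be educated and responsive, but inhibited by this line. KIR2DL1 recognizes C2, which both patient and tumour lack. That subset is uninhibited but also uneducated, although IL-2 can partly restore its responsiveness. This reasoning takes the single-receptor gates to exclude NKG2A.

An uncloned line could contain HLA-loss variants that bulk typing misses, and these could trigger educated cells without blockade. However, at 1.5:1 for four hours, each NK cell contacts only a limited number of targets. A few percent of deficient cells should raise the baseline only slightly. Erasing the blockade effect would require a large deficient fraction, which nothing here suggests and which positive serology, reflecting surface protein, makes less likely.

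The antibody could also mislead if it stimulated NK cells directly, but IgM does not engage CD16, so antibody-dependent degranulation is not a credible explanation for an increase.

With isotype control, the KIR2DL3 and KIR3DL1 subsets should therefore show low background-subtracted CD107a, and both should rise clearly with class I blockade. The KIR2DL1 subset should show a low to moderate response that is essentially unchanged by blockade. Depending on how strongly IL-2 has activated it, it may exceed the two inhibited subsets in the control wells, but it will probably fall below them once class I is masked.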